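Glutamate-receptor blockers are applied to isolated retina to shut off rod and cone input, so that other light responses can be studied alone. The usual mixture can spare part of the darkness-signalling pathway, probably through incomplete block of one receptor subtype. What survives is then easily misattributed.

Heat and an inhibitor serve a similar purpose in mouse phosphatase reporter assays, clearing away native activity. In kidney, an unknown enzyme can persist and pass for reporter. Both methods define a zero by the treatment applied, without measuring what it leaves.

**Worked case**

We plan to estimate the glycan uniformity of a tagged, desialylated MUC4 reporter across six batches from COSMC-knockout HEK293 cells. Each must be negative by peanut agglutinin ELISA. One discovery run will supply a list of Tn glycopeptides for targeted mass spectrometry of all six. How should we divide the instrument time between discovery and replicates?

The schedule rests on an unmeasured zero, and whatever escapes an incomplete block biases every replicate alike. Chaperone loss stands in for the drugs or heat, and the surviving activity would be C1GALT1 synthase, possibly folding without COSMC. A Tn target list would ignore its products, giving a reproducible overestimate of uniformity.

Put broader discovery before repeat injections. COSMC knockouts can retain minor core 1 that mass spectrometry detects in ELISA-negative samples. Because laboratories differ in finding it, check each batch with an untargeted run, searching for Hex1HexNAc1 (+365.1322 Da) and HexNAc (+203.0794 Da). Validate candidates by the m/z 366.140 ion and electron-transfer fragmentation, and add them to the target list, treating relative intensities as approximate. If the batches must contain no core 1, move to a C1GALT1 knockout and verify its product before booking the replicates.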